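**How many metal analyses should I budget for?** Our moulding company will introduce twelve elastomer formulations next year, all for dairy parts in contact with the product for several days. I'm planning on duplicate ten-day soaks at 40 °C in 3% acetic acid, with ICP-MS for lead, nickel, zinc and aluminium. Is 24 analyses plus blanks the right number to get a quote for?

**Best answer:** Budget for 48, because each formulation also needs duplicate pieces in 50% ethanol. Over that exposure, some elastomers pass easily in acid yet exceed the lead or nickel limit in ethanol, and the gap for lead can top a hundredfold. You can't economise by swapping liquids, as acid usually draws out more zinc and aluminium, and sometimes more lead and nickel too.

Ask for a quote covering twelve formulations in two liquids in duplicate, plus blanks of both liquids, with each element judged on whichever liquid gives more.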